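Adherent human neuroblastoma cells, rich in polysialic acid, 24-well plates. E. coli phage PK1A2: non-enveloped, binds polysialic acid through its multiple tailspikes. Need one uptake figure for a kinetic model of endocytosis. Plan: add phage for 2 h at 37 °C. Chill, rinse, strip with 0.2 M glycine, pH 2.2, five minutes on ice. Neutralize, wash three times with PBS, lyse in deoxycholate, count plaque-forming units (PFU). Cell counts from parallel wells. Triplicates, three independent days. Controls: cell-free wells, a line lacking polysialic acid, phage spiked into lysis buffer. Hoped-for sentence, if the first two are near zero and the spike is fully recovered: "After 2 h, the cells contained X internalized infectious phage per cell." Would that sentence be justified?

A plaque records an infectious particle in the lysate, wherever that particle sat before lysis. The word "internalized" therefore depends on the strip removing or inactivating essentially all surface phage.

The cell-free wells exclude carry-over on plastic, and the spike shows that deoxycholate spares infectivity. Phage destroyed after entry would go uncounted, but the sentence claims only infectious phage present at 2 h, so it tolerates that loss. The line lacking polysialic acid establishes receptor dependence. However, those cells should bind almost no phage to begin with, and would read near zero whether the strip worked or failed completely. All three controls could thus pass with much of the signal coming from the cell surface.

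Can the strip be trusted on principle? Glycine at pH 2.2 releases many ligands, but this phage holds a dense polymer through several tailspikes, and all contacts must be lost together for it to leave. Anything released could also rebind if the acid is neutralized over the cells. Acid might kill the remaining phage, which would serve equally well, but non-enveloped particles vary widely in acid tolerance, and five minutes on ice cannot be assumed sufficient. Even modest failure matters: if 5% of cell-associated phage were inside and 10% of the rest remained attached and infectious, about two thirds of the plaques would come from outside.

The sentence would not be justified by the present controls. Add matched wells of the polysialic-acid-rich cells, exposed for 2 h on ice to allow binding without endocytosis, and titre them with and without the strip. Use X as the net internalized infectious count only if cold binding is substantial and the post-strip residue is small beside the 37 °C value. Until then, it represents acid-resistant, cell-associated PFU per cell.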